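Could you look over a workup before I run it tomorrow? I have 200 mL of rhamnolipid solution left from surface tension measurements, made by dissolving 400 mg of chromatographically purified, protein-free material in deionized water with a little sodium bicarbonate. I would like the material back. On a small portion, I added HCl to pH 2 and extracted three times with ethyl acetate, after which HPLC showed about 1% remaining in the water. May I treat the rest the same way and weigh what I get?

Yes, go ahead as planned. Disappearance from the water can be misleading with culture supernatants, where a layer that probably consists of proteins and peptides collects between the liquids and holds back product. In that setting, the pH needs tuning to keep the layer small. You made your solution from protein-free material, water and bicarbonate, so it has no such ingredients. At pH 2 the rhamnolipid is protonated, and it is reasonable to conclude that what left the water entered the solvent.

1. Stir in HCl slowly in an open vessel until the pH is about 2, letting any carbon dioxide escape.
2. Extract three times with ethyl acetate in the proportions you already used, venting the funnel regularly.
3. Pool the upper layers, dry them over anhydrous sodium sulfate, and filter. Rinse the solid with fresh solvent.
4. Evaporate the filtrate and rinse in a tared flask, and dry to constant mass.

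Divide that mass by the amount you started with, allowing for the portion already removed. There is no need to compare other pH values.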